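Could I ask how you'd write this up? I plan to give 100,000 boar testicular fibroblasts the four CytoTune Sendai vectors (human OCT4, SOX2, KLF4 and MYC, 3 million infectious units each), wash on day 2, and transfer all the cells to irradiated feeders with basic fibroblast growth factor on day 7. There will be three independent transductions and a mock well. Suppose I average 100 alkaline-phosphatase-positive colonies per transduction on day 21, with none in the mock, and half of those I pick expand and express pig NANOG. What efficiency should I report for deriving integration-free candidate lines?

Let me start with the denominator. You transfer all the cells on day 7, so there is no split to correct for, and 100 colonies from 100,000 starting fibroblasts is 0.1%. Alkaline phosphatase is a permissive marker, though, and only half of the picked colonies expand and express pig NANOG. If your picks are representative, that gives about 50 candidate lines per transduction.

Would any need discounting because vector sequences had entered the genome? Sendai is an RNA virus that replicates in the cytoplasm, with no DNA stage, reverse transcriptase or integrase, so there is no realistic route to insertion that would alter this count. Its RNA can linger for several passages, but that is a matter of clearance, checked by RT-PCR if you later call the lines vector-free.

I would report an estimated efficiency of about 0.05% of input cells for integration-free candidate lines, alongside the 0.1% colony-forming efficiency, the number picked and the spread across the three transductions.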